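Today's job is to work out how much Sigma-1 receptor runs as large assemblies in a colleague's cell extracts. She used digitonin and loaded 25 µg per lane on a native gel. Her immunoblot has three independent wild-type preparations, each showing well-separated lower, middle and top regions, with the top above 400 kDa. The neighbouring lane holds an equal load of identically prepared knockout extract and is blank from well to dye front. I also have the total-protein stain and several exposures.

A band that high makes me think of heavily loaded RIPA lysates, where an antibody can give strong top background despite looking clean by SDS-PAGE. The mark of that problem is that the band remains in knockout cells. Here the matched knockout lane is empty on the same native blot. All three regions depend on the receptor, and large assemblies are plausible in a mild detergent such as digitonin. I will do ordinary densitometry and count all three. Dropping the top would throw away the very signal she asked about.

1. I will look over the total-protein stain for even loading and transfer, as I would for any blot.
2. I will choose an exposure in which no region is saturated, since clipping the strongest band would understate its share.
3. I will draw boundaries around the top, middle and lower regions, keep them consistent across lanes, and subtract the local membrane background. That gives me the intensities T, M and L.
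4. Within each lane, I will calculate the large-assembly fraction as T/(T+M+L). The other two shares are M/(T+M+L) and L/(T+M+L). Each lane supplies its own denominator, so I need no separate denaturing blot.
5. I will report the value for each preparation, together with the mean and spread, and show the knockout lane in the figure.

In the write-up, I will describe these as shares of receptor signal after digitonin extraction. Migration also depends on shape, bound detergent and any partner proteins, so I cannot turn the apparent mass into a subunit count. Nor can I claim that living cells contain the same proportions. If she later changes the antibody, cell line or buffer, she should include the knockout again. For this blot, I already have what I need to start measuring.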